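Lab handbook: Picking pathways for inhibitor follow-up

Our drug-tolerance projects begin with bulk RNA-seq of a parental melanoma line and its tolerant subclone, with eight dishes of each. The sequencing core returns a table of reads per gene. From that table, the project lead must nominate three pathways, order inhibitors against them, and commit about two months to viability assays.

1. Estimate dispersions from raw counts in edgeR before shortlisting anything. When dishes are nearly identical, signal-to-noise scores climb with read count. Label-shuffling GSEA then flags pathways that merely contain a few abundant, changed genes, and we buy the wrong inhibitors.
2. Score each gene on median-of-ratios normalized counts, dividing the difference in group means by the sum of the standard deviations. Boxplot these scores in 1,000-gene bins of increasing abundance. Cell lines differ, so this plot makes the decision.
3. If the spread keeps growing past a few tens of reads, run preranked GSEA on every expressed gene's signed score, with gene-set permutation and the classic statistic. Using ranks alone keeps extreme scores from dominating. A level spread with dispersions mostly above 0.1 permits label shuffling.
4. Read each candidate's leading edge, because a handful of abundant transcripts is weak support for a pathway.
5. Cross-check with camera before ordering. Correlated genes make preranked results optimistic, and neither permutation scheme is known to be safer overall.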